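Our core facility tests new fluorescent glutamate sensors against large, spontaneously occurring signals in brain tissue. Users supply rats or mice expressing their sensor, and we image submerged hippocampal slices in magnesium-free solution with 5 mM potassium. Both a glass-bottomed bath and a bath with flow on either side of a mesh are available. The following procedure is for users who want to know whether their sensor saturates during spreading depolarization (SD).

1. Request mice before the user begins expressing the sensor. Rats seem interchangeable with them, but their submerged slices mostly produce seizure-like events and almost never spontaneous SD, even at three weeks with two-sided flow. A sensor could pass without ever encountering SD.

2. Fit the mesh bath. Expect SD in roughly four fifths of mouse slices there, and only a fifth on glass. Better oxygenation is the likely but unproven reason.

3. If only rats are available, evoke SD with focal potassium and report it as evoked, because waiting is unlikely to work.

4. Run 350 μm horizontal slices at 32°C and 5–7 mL/min, watching CA3 for sixty minutes. Events start late, and about half of SDs never reach CA1.

5. Verify SD independently of the sensor, since both kinds of event begin with bursts. Look for a DC shift near −3 mV and a transmission wave moving at 3–4 mm/min.

6. Budget the required number of SD recordings divided by 0.8, plus spares. Keep a running tally, because this yield has not been widely replicated.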